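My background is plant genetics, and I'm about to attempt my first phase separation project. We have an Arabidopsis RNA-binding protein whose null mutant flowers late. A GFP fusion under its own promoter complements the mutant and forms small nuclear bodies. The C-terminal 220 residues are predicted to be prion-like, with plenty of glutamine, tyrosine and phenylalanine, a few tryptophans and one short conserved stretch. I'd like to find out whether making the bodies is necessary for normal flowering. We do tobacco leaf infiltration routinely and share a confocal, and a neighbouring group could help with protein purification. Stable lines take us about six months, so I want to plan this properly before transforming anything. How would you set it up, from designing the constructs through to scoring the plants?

I would complement the null with variants that lose and regain bodies, screening them in tobacco first.

1. In your working native-promoter construct, make wild type, a prion-like domain deletion, and separate mutants with that domain's tyrosines, phenylalanines or tryptophans changed to serine. Combine types only if bodies persist, starting with tyrosine plus phenylalanine. Aromatics can have other jobs, so removing them all could delay flowering for reasons unrelated to bodies, and you must test which type matters in your protein. Preserve the conserved stretch and mutate it separately, since it may bind a partner.
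2. Add an unrelated prion-like domain, such as that of FUS, to a body-deficient mutant. Restoring both bodies and flowering would be your strongest evidence.
3. Image tobacco two to three days after infiltration, comparing nuclei of similar brightness because overexpression encourages bodies. Blot for intact protein. Purification can run alongside, mainly to check RNA binding.
4. Dip the null with wild type, the deletion, the mildest body-deficient mutant, the tryptophan and conserved-stretch mutants and the add-back together. Seed fluorescence selection saves time.
5. Score 20 or more T1 plants per construct for an early indication, then keep three single-locus lines with matched protein levels and check their bodies.
6. Count rosette leaves at bolting and days to flowering in about 20 randomised plants per line, alongside wild type and null. Measure FLC and FT at a fixed time of day.

Late flowering with normal protein levels and RNA binding supports a requirement but is ambiguous unless the add-back rescues it, whereas full rescue without bodies argues that visible bodies are dispensable.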